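A clone that vanishes from a sequencing survey looks as though it has died out. However, when clones are counted by their vector insertion sites, a strict sequence-matching cutoff can reject almost all reads from a thriving one, possibly because it differs from the reference. The general weakness is a pass mark that some real cases cannot meet.

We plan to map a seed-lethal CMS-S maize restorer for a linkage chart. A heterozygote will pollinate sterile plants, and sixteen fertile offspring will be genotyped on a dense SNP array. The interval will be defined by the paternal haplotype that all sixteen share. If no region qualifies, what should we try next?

The definition lets one individual exclude a region, so a true location can be lost to a single unusual case.

| Clone survey | Restorer map |
|---|---|
| Thriving clone | Correct interval |
| Strict matching cutoff | Sharing by all sixteen |
| Reads unlike the reference | Fertile noncarrier |
| Clone declared absent | Interval wrongly excluded |

The difference is that the clone's reads were there to be rescued, whereas the maize haplotype can really be missing. New restorers arise at many loci, and pollen carrying them is selected at every cross. Denser genotyping cannot help, and adding plants increases the risk.

Search instead for regions shared by at least thirteen of sixteen, preferably from the first analysis. Recheck the exceptions' genotypes and cross each with a CMS-S heterozygote for the original restorer. Half defective kernels indicates allelism and challenges the interval. Normal kernels indicate another restorer, so leave that plant out of the map.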